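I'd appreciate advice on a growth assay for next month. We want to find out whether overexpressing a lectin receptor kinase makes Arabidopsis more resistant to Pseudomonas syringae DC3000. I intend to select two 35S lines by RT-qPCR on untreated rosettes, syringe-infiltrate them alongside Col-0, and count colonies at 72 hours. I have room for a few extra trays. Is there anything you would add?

Use those trays to see whether your lines still outproduce Col-0 once both are infected. Untreated rosettes can exaggerate or understate the gap. A day after infiltration, a 35S transgene's output may be lower, similar or higher, and the disagreement between labs remains unexplained. Col-0 might also catch up by inducing its own copy.

1. Allow at least three plants for every combination of genotype, harvest and treatment, with bacteria or buffer.
2. Collect the infiltrated leaves at 18 hours, and again with the 72-hour counts.
3. Run RT-qPCR within the coding region shared by the native gene and transgene, using reference transcripts that infection does not shift.
4. Express each infected line relative to infected Col-0 from the same harvest.
5. Compare each line with its buffer control. Quote the infected value if they differ, and otherwise keep the uninfected value for this particular setup.

If colony counts match despite a clear transcript excess, report no detectable benefit at that expression level. If they match and the excess has gone, repeat with a stronger line before judging the kinase.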